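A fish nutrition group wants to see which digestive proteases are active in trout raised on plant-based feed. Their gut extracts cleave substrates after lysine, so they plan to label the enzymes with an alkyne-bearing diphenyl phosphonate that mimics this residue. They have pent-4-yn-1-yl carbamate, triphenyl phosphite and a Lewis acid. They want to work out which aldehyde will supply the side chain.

Most people would try Boc-protected aminopentanal, adding a second Boc to stop it cyclising. However, condensation requires a Lewis acid, which may strip that group, and yields stay around 5% or below. The nitrogen therefore needs a mask that cannot expose an NH. Condense 5-azidopentanal, expecting roughly 60–70%, though precedent is sparse enough to warrant a pilot. Suit the conditions to the phosphite, here catalytic copper(II) triflate in dichloromethane. Then free the amine with polymer-supported triphenylphosphine in THF and water. Handle these potentially explosive azides in small, shielded batches, and never distil them.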